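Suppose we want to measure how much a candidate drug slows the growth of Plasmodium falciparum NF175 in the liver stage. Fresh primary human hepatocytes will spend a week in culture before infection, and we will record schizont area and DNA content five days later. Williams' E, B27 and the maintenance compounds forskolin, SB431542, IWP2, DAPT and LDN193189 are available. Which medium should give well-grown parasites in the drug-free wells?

1. Each measured area comes from a parasite growing inside a hepatocyte, with both exposed to the medium. Call the typical area A(medium). Evidence that a recipe preserves hepatocytes does not tell us A.

2. An additive's benefit is A(base + additive) − A(base). This describes that compound with no other additive present, and the same holds for counts.

3. Predicting a mixture by summing these benefits assumes that they survive combination. Here the prediction fails. IWP2, SB431542 and DAPT each help alone in week-old primary human hepatocytes, yet the five-compound cocktail poorly supports schizont size and number. Altered host gene expression is one possible explanation, but our choice does not depend on the cause.

4. We should therefore select among complete recipes by their effect on our readout. For counts, that means B27 medium with either 10 µM SB431542 or 5 µM DAPT. For size, DNA content and maturation, it means B27 medium with IWP2.

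Our endpoints are area and DNA content, so we choose serum-free Williams' E with B27 and 0.5 µM IWP2 alone.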